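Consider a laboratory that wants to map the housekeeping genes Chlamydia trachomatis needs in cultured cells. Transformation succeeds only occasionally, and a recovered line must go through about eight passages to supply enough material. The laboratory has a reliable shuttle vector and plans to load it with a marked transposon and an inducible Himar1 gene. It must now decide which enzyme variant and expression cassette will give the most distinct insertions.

Use Himar1 E137K, with wild-type glutamine at position 131, and regulate it with both a tet promoter and a theophylline riboswitch. This combination survives passage in Chlamydia while remaining able to generate insertions.

Ranking enzymes by activity gives the wrong answer here. In E. coli, the double mutant C9 is about 50 times as active as wild type, compared with about 20 times for E137K. Yet in Chlamydia, C9 may yield no transformants, and even riboswitch-controlled lines can vanish within roughly half a dozen passages. Premature transposition is the inferred cause, but it has not been measured. A larger culture can compensate for a slower enzyme only when the strain lives long enough to be expanded. C9 remains the first choice in hosts needing only brief growth on a temperature-sensitive plasmid.

Verify stability over at least eight selective passages, with empty vector as the reference. Then induce, and compare unique chromosomal junctions with those of an uninduced sample. Saturation with E137K is not established, so accumulate independent inductions and check whether adequately deep sequencing stops revealing new sites.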